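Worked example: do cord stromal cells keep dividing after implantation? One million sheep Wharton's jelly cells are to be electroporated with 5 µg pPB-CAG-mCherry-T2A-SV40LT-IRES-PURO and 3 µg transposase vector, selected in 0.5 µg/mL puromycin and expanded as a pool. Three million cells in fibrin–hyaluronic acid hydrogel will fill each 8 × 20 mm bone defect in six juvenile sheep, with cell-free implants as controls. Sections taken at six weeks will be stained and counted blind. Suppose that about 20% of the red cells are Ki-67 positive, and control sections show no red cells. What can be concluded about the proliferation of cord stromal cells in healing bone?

Nothing can be concluded about how ordinary cord stromal cells proliferate in healing bone. The result shows only that about a fifth of the surviving engineered cells were cycling at six weeks.

Random insertion might alter growth, but a pool carries many different insertion sites, so that effect is largely diluted. The cargo, however, is shared by every red cell. SV40LT encodes large T antigen, which disables Rb and p53 and keeps cells cycling when they would normally stop. It is translated together with mCherry, so Ki-67 in red cells may reflect the oncogene. Cell-free controls cannot separate these explanations. Repeat the experiment with early-passage cells carrying mCherry without large T.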